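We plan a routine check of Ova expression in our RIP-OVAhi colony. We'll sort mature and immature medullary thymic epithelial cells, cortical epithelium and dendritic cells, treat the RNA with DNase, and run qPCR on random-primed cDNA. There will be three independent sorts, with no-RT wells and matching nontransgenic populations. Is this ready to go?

Your cDNA represents both RNA strands, so it is fair to ask whether something besides message could inflate the list of positive cells. That would require transgene RNA in cells that lack the message. It may be what happens in RIP-mOVA thymus, where ordinary qPCR detects Ova in dendritic cells and other antigen-presenting subsets, possibly because of antisense transcripts.

You have RIP-OVAhi, however. Although the promoter is the same, this line gives signal only in mature medullary epithelial cells. When an assay that sees both strands finds nothing in the other populations, separating the strands has no extra positives to explain.

Your survey already checks the line itself and has the right negatives. Run it as written, with random primers.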